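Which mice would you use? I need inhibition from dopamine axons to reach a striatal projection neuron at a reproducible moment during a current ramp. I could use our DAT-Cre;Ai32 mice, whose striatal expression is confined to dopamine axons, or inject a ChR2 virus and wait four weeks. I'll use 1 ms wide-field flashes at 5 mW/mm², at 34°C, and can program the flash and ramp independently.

Stray expression is the usual objection to a reporter, but yours is confined to the right axons.

Your task is to hit a moment using a trigger that may lag. A lag that repeats can be cancelled by starting earlier, and only its variation limits your aim.

Ai32 axons probably reach threshold later because they express less ChR2. Reading that lateness as unreliability would cost you surgery and a month, for no expected gain.

Use the Ai32 mice. With this stimulation, their currents can start later than viral ones without detectably greater jitter. Record pilot sweeps in voltage clamp, timing each from flash onset to current onset. Check that each cell's standard deviation is within your tolerance, as the evidence for equal jitter is modest. Then schedule the flash ahead of your target by the measured Ai32 mean latency, without borrowing a value from viral recordings.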